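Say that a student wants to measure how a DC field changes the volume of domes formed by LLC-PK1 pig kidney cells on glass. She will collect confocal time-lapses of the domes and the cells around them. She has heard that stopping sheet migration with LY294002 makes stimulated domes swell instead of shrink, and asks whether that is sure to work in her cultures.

**1. Can she count on it?**

No. MDCK-II domes on collagen IV-coated plastic switch from deflation to inflation where this PI3K inhibitor stalls migration, but the switch has not been established for her cells or surface.

**2. How should she find out?**

She should image domes with the field on and off, each with and without inhibitor. The first dose to try is 25 µM, applied for 60 minutes at 37 °C and then perfused, with any silicone stencils removed beforehand. She should pick treated domes with nearly still surroundings before seeing their volumes. A field-only recording is insufficient, since outward transport, leakage and collapse all look like shrinkage.

**3. What should she do with each outcome?**

If untreated domes swell in the field, she can omit the drug. Continued migration calls for a dose adjustment, and shrinkage in still regions calls for a leak test. Equal swelling with drug alone gives no evidence of a field effect. If stalled domes outgrow those controls, she should report field-driven inflation under PI3K inhibition.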